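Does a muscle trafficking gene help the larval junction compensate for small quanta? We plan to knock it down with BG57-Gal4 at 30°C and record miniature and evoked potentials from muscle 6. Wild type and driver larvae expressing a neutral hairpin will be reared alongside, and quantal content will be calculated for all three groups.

Quantal content is EPSP/mEPSP. Set wild type at 1/1. The driver alone gives roughly 0.95/0.63, or 1.5.

Now suppose knockdown gives 0.45/0.45. Quantal content equals wild type's although the EPSP has more than halved. Full compensation would have given 0.95/0.45, about 2.1. Requiring a difference from both controls would therefore discard this defect.

So compare both amplitudes with the driver's. Retest failures at 25°C, verifying knockdown, since compensation for a dominant-negative receptor disappears at 30°C and RNAi might behave similarly. Implicate the gene only if the same receptor impairment alone is compensated.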